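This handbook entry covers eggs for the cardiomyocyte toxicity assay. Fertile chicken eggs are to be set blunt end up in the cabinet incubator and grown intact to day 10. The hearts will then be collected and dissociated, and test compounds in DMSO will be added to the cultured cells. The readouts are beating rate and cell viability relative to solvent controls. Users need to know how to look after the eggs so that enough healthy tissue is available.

Use ordinary upright incubation for this assay. Position becomes a hazard when DMSO is injected into the air sac of an early chick embryo, because more embryos die if those eggs then stand for even a few minutes. Here the solvent goes into culture wells after the tissue has been collected. The eggs receive no liquid and keep the same posture from the start, so that problem cannot arise.

1. Inspect the delivery and discard cracked or heavily soiled eggs. Damaged shells lose water and admit microbes.
2. Store the eggs blunt end up at about 15 °C, preferably for less than a week. Cool storage holds back development, while long storage lowers viability.
3. Let the eggs reach room temperature before setting them. This limits condensation on the shells.
4. Set them blunt end up at about 37.5 °C and 50 to 60 per cent relative humidity. This is a normal incubation position and keeps the air sac at the top.
5. Switch on automatic turning and confirm that the trays move. Turning supports normal development of the membranes and prevents them from sticking.
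6. Candle at about day 7 and remove clear eggs and dead embryos. Return the others to the same trays, blunt end up. Counting now shows whether there will be enough hearts.
7. On day 10, euthanise the embryos by the approved procedure and collect the hearts promptly. Using a fixed age keeps preparations comparable.
8. Prepare the cultures and give every treated and solvent control well the same final DMSO concentration. This prevents an effect of the solvent on the cells from being credited to a compound.

Horizontal racks are unnecessary, and the eggs can be moved a tray at a time. Load the standard upright trays and leave them turning until collection.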